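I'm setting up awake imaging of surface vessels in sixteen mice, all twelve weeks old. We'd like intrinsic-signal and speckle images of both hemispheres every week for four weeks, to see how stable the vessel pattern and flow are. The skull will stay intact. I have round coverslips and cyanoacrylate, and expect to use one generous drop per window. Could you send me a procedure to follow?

Order Norland Optical Adhesive 61 (NOA61) before you start. Glass placed on one wet drop of cyanoacrylate leaves blind patches that never clear, mostly toward the edges, and you would lose those vessels from every session. NOA61 gives fewer defects at surgery and more visible vessels, both at first and two weeks on. The extra time to fix flaws before UV curing could explain this, though that is unproven, and thin cyanoacrylate coats might also work.

**Surgery.** Get the skull clean and dry, without treating it chemically. Dispense a small amount of NOA61 in the middle and remove any bubbles. Ease down a 10 mm coverslip, 0.13–0.16 mm thick, then feed in adhesive around the border until the space is full.

Now go over the whole window under magnification. This is the step to be fussy about: NOA61 traps air easily, and whatever you leave will be there for good. When the bubbles are gone, cover the mouse's eyes and apply 310–330 nm light for two to five minutes, just until the adhesive is solid. Prolonged curing can heat the tissue.

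**Rehearsal.** Labs haven't all had the same outcome, so test the benefit in your hands. Using fresh surplus cadavers, make roughly three full-size windows this way and three with your cyanoacrylate. Wait an hour, then ask a blinded colleague to estimate under magnification how much of each is obscured. Disregard any gap smaller than the variation within a method. You'll learn which is clearer, though not the reason. If both look poor, practice skull preparation and bubble removal.

**Follow-up.** Check your first live windows weekly, since dead bone is an imperfect guide. Slight haze may appear after two weeks, but they should serve for all four. Longer use is not established, so build with NOA61 and finish imaging by week four.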